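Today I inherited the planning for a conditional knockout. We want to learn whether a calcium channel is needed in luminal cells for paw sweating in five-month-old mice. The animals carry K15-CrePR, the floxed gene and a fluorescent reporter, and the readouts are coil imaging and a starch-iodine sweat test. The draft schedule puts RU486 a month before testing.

Adult dosing would probably delete the gene in myoepithelial cells too, so I could not attribute reduced sweating to luminal cells. K15 seems to lose selectivity with maturity, and a shorter pulse is unlikely to help. I will dose daily on postnatal days 5 through 9, then wait until five months, checking that early deletion leaves gland development intact. Since labs report mixed results, I will first compare early and adult induction using our reporter. At day 22, almost no labeled coil cells should stain for smooth muscle actin.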